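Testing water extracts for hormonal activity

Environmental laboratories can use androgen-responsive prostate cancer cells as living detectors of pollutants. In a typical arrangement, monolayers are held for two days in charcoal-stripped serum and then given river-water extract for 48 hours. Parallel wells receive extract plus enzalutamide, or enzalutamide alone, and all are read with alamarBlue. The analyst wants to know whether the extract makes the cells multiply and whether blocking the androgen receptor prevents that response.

The blocker in this design can alter the measurement itself. Fluorescence is the product of how many cells are present and how actively each reduces resazurin. In hormone-depleted monolayers, enzalutamide and abiraterone acetate can push the signal above vehicle although DNA and ATP remain steady or edge downward. The antagonist may consequently resemble a growth promoter, and a successful blockade may look incomplete. Conclusions about multiplication should therefore come from DNA content or direct counts.

To learn whether the dye can serve as a secondary readout, begin by varying cell density and incubation until the response is proportional to cell input. Two hours with 3% reagent is a suitable first trial. Prepare solvent controls in complete and stripped serum, and use the stripped condition for treatment comparisons, since depletion lowers fluorescence, DNA and ATP on its own.

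Include mixtures of dye with drug and extract in the absence of cells. These expose direct chemical reactions. They cannot expose altered cellular reduction, and neither can a standard curve made from untreated cultures.

The decisive step is to measure fluorescence, DNA and ATP in matched wells for every treatment and concentration, with a microscopic check of the cultures. Subtract the appropriate blanks and express each value as a fraction of the solvent control. Then calculate R = relative fluorescence / relative DNA. The quantity 100 × (R − 1) is the percentage by which resazurin overestimates the cell number indicated by DNA.

When R exceeds one in repeated, independent runs, the finding is increased reducing activity per unit DNA. An extract has stimulated growth only if DNA or counts have risen, and suspected lethality needs a specific test for death.

The enzalutamide effect rests on evidence from a single cell line, and its behaviour alongside environmental extracts is not established. Each laboratory should estimate it in a pilot with its own cells, serum and exposure time.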